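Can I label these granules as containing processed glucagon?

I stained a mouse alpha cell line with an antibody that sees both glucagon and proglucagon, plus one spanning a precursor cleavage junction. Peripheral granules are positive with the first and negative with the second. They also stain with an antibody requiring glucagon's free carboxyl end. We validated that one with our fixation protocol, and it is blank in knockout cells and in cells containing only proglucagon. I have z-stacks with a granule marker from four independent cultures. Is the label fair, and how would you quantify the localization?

Best answer: Yes, the label is fair, and a standard colocalization analysis will do.

The time to worry is when the only evidence for processing is that a total antibody stains something and a precursor antibody does not. In fixed cells, precursor can escape detection because its epitope is folded away or covered by a partner. You would then have to look for the same mismatch in cells without cleaved product, and withhold the assignment if you found it. Your antibody against the free end supplies positive evidence of cleavage, and you have already shown that it ignores precursor under your conditions.

I would analyze the images as follows.

1. Use the free-end channel as your measure of processed peptide. Check that the stacks share the same acquisition settings and are not saturated.
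2. Subtract background, and set a positivity threshold from your negative cells imaged at those settings. Keep it constant throughout.
3. Outline each cell's cytoplasm and exclude the nucleus.
4. Segment granules in three dimensions using the granule marker, so that your selection does not depend on the signal you are measuring.
5. For each cell, calculate 100 × positive granules / all granules. If you also want an intensity-based measure, calculate Pearson's correlation between the free-end and marker channels across the cytoplasmic volume.
6. Average the cells within each culture, and plot the four culture means with their spread.
7. Show representative images beside your validation images, and state in the legend which antibody supports the assignment.

Your wording, "granules containing processed glucagon," matches the evidence. It makes no claim that every molecule in a granule has been cut, which these images would not establish. You can go ahead with the data you already have.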